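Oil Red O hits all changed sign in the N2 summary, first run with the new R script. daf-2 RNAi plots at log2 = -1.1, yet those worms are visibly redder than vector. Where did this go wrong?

Most likely the new script has the comparison backwards, since everything flipped together. R orders factor levels alphabetically, so daf-2 can become the reference ahead of vector. Set vector as the reference with relevel(), and check that the calculation is log2(RNAi/vector). Your -1.1 would then be +1.1, about 2.1 times vector.

The other possibility is that the script uses raw brightness, which falls as staining increases. If so, convert the green channel to optical density, log10(background/pixel intensity), before averaging.

To tell them apart, look at the input values for daf-2 and vector. If daf-2 is higher, the ratio or labels get reversed in the script. If it's lower, check the measurement column and plate map. Then run an old dataset through to confirm the fix.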